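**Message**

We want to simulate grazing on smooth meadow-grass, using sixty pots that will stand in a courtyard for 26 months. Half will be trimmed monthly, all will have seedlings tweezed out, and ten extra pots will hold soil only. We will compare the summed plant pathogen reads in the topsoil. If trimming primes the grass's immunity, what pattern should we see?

**Reply**

You might see a lower share in trimmed pots, but you could see that without any priming. You are treating a broad tally as though it had a single origin. Other contributions then get booked to that origin, especially if the control doesn't reproduce them. A wastewater test does this by scoring all vanished dissolved carbon as eaten by microbes, when some has probably stuck to the sludge.

In your tally, the extras are fungi that attack some plant other than meadow-grass. Two years in a courtyard gives moss ample time to settle. Its parasites would make pressure on the grass look too high, and their decline under trimming would look like immunity.

A single variant, probably living on moss, can generate most of the difference. Tweezing seedlings leaves the moss, and your soil-only pots may lack the fungus simply because they lack shade and moisture. I can't say that this will happen, so let your taxon table decide.

Log moss cover throughout. For each variant, divide its difference in mean relative abundance between treatments by the guild's difference. Verify the identities and hosts of the largest contributors, then repeat your models without the dominant taxon and any specialists on other plants. Priming becomes worth testing if the decline persists across plausible meadow-grass pathogens.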